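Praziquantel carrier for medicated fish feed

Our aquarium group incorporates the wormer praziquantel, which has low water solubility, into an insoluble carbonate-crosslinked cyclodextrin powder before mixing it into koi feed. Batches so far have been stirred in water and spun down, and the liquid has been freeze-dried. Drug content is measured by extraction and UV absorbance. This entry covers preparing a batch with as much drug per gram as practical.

1. Check a pinch of polymer in absolute ethanol, because some networks turn sticky.
2. Dissolve praziquantel completely in ethanol at 10 mg/mL. Water favours cavity binding, but plentiful dissolved drug appears to matter more.
3. Add carrier at 5 mg/mL and allow 48 hours of stirring for uptake, in darkness at room temperature.
4. Filter, then dry the solid for three days at 25 °C. Keeping only the liquid discards loaded particles.
5. Assay against a water batch recovered identically. Gains over the old routine can be roughly tenfold, but the evidence is narrow.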